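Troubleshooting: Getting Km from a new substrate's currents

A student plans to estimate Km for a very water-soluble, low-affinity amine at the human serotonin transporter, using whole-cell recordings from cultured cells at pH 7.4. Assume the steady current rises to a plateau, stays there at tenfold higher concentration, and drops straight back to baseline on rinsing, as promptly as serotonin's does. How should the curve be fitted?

Use the ordinary saturation fit. Extra measures become necessary when high-affinity lipophilic amines give a falling curve, a washout rebound or a lingering tail. Those effects vary between labs, so look over each cell's traces. This substrate is hydrophilic, binds weakly and shows none of them, so an acidic bath is unnecessary.

Subtract the baseline, average the steady current at each concentration, and fit I = Imax × [S]/(Km + [S]) for each cell, where [S] is substrate concentration. Stay at pH 7.4 and report Km with its spread and recording conditions.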